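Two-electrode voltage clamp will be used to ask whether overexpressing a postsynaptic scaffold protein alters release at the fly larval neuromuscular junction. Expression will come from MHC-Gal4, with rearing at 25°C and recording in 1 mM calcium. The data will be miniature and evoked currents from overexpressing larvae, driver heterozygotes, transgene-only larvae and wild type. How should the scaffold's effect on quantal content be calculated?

Let q be mean miniature amplitude and E mean evoked amplitude, so that quantal content is m = E/q.

Suppose the driver stock multiplies q by a and E by b. Its quantal content is then b/a times wild type's. In potential recordings from muscle 6 at 0.5 mM calcium, MHC-Gal4 gives a near 0.75 and b near 1 at this rearing temperature, so m is about a third higher. After 30°C rearing it is about half higher. For currents at your calcium level, measure a and b from your own controls.

Now let the scaffold contribute a further factor s. Then:

m(overexpression)/m(wild type) = s × b/a

m(overexpression)/m(driver) = s

Only the second ratio isolates the scaffold. Moreover, if b/a is 4/3 and s is 3/4, the first ratio equals one. Requiring a difference from both controls would discard that real decrease.

Check transgene-only larvae against wild type, then report s alongside both current amplitudes relative to the driver. Call compensation complete if q falls while E holds.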